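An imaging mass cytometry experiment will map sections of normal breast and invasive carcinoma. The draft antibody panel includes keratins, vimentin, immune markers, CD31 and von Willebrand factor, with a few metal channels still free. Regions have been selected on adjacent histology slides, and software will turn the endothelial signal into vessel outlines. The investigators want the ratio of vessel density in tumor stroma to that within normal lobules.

Software outlines a vessel only when its marker exceeds a threshold. In normal lobules, most capillaries can display CD36 while both CD31 and von Willebrand factor go undetected. Carcinoma vessels generally display CD31 and little CD36.

Let A, B and C be the numbers of CD36-only, CD31-only and double-positive vessels in area S. Their density is D = (A + B + C) / S. Defining m = A / (A + B + C), the density seen with CD31 is D(1 − m). It follows that:

CD31 ratio = either-marker ratio × (1 − m in tumor) / (1 − m in normal).

The error cancels only if both tissues lose the same fraction. Losing half the normal vessels and no tumor vessels would double the ratio.

Therefore, assign a free channel to CD36 and calculate D, counting each vessel once, excluding adipocytes and merging pericytes with their vessel. Validate CD36-only profiles by laminin sheaths, single-file red cells and continuity with CD31-positive vessels. Because findings differ among laboratories and m depends on sensitivity, measure it on this instrument across plausible thresholds.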